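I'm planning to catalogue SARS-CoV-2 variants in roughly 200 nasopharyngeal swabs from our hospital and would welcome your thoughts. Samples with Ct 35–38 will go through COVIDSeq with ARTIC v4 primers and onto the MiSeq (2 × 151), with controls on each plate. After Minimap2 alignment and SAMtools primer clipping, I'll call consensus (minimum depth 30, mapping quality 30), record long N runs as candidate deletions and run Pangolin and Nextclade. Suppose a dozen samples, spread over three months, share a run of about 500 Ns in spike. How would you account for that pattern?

An N in your consensus means that a position lacked enough acceptable reads, which does not show that the sequence is absent. At Ct 35–38 you have very few templates, so weaker amplicons will often fall below depth 30. ARTIC v4 amplicons are about 400 bases long and overlap, so losing two neighbours leaves a gap of roughly 500–600 bases.

Recurrence over three months is weak support for a deletion, because the same inefficient primers, or lineage mutations beneath them, will fail repeatedly. Your positive control may amplify normally if it is more concentrated or matches the primers better. A real loss of about 170 amino acids would also probably cripple spike.

I would attribute the pattern to amplicon dropout from low input, possibly aggravated by primer mismatches, and would record it as missing coverage. Compare the gap boundaries with the primer BED file, look for reads below your threshold within the gap, and check for association with Ct and lineage. Use samples below roughly Ct 30 where possible, with updated primers. Call a deletion only if reads span a consistent junction or a flanking PCR gives a shorter product confirmed by sequencing.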